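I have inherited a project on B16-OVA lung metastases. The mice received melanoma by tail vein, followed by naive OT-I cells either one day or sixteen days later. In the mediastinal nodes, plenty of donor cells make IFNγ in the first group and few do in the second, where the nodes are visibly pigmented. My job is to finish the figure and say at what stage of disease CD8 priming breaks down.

Priming just after tumor injection is unusually good, probably because dying injected cells activate antigen-presenting cells. Within about a week, small lung nodules still supply enough antigen to activate naive cells in tumor-free nodes, but few become IFNγ producers. So my early group is only a positive control, and our comparison confounds invasion with time since injection.

What I need most is a transfer into established disease with clean nodes. I'll add one around day 7, plus a stable, noninvasive line and unchallenged recipients. Invasion could happen mid-assay, so I'll test nodes by qPCR for a tumor transcript on both transfer and harvest days.

Every group gets CD69 staining at 24 hours and, in parallel mice, dye dilution and IFNγ at five days, after five hours with peptide. I'll check alternative cytokines too. Activation and division with little cytokine in the stable line would mean incomplete differentiation needs neither invasion nor progressive growth.

Results differ between labs, so I need to see this in our mice before writing the legend.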